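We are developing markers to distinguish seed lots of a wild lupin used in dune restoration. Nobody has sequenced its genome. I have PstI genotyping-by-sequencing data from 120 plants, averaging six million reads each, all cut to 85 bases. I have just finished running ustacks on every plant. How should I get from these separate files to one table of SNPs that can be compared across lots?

Merge the plants with another round of ustacks. The customary cstacks step can drop most shared tags without warning, especially at high coverage.

Extract every consensus, name it uniquely with its plant identifier, and pool them all in one FASTQ with uniform high qualities. Run ustacks with `-m 1 -M 2 -N 4`. The minimum depth must be one because each record already represents a whole locus. Keep clusters containing at least 60 distinct plants.

Next, compare those tags all-against-all with blastn and retain one per group at 98% identity or above. If two alleles remain as separate references, each attracts its own reads and their SNP disappears.

Align the trimmed reads to the survivors with Bowtie 2 and call SNPs with GATK, requiring about eight reads per genotype. Tighten the matching if excess heterozygosity suggests merged paralogs.

Support for this approach is limited to a few plants and older software. Run cstacks with comparable settings too, and confirm that you recover nearly all its shared tags. Where it already works well, expect little gain.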